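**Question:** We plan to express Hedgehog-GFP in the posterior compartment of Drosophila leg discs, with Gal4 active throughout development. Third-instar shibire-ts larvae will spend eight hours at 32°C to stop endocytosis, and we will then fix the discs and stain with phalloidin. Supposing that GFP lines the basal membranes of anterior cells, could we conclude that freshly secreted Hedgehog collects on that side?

**Best answer:** You would be asking about the last eight hours with a label that has been building up for days. Whenever a process is interrupted in a system that is already loaded, the picture combines new arrivals with earlier stock. That stock can move, and its sheer quantity may change where material settles.

Your anterior cells will sit in a Hedgehog-GFP gradient before the incubator warms up. A basal line could therefore be old protein relocating, or a consequence of high total dose, and you might assign new protein to a surface where little of it lies.

In wing discs, the outcome of this block depends on expression history. Constitutive Hedgehog builds up on basal membranes, while Hedgehog induced as the block starts forms apically biased puncta without that buildup. The explanation is unsettled, and for leg discs the difference is only a suspicion, but it is enough to hold back your conclusion.

To test it, add Gal80ts and supply wild-type Dynamin in the producing cells. Raise larvae at 18°C, so that moving them to 32°C starts expression and the block together. Run uninduced, unblocked and constitutive discs alongside, and take stacks through the whole epithelium and lumen at about 0.5 µm spacing. If leg discs behave like wing discs, the basal line should appear only with constitutive expression. Base any claim about fresh protein on the induced discs.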